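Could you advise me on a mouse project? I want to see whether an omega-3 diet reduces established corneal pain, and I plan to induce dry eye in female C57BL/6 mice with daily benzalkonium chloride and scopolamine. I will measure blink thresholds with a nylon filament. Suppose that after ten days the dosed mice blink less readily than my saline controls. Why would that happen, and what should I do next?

Don't assume the loss is permanent. Guinea pigs on continuous 0.2% benzalkonium chloride plus scopolamine are, in practice, almost numb around day 10 but hypersensitive by day 21. Surface injury and direct nerve damage are both untested explanations. Mice may differ, so pilot yours with saline controls, veterinary oversight and humane endpoints, dosing onward as welfare allows. Record slit-lamp findings and masked thresholds on days 0, 7, 10, 14, 21, 28 and 35, avoiding ulcers and noting absent blinks. Revise the model if lasting hypersensitivity never develops. Otherwise, take baselines from its onset, once ulcers have largely healed, and keep inducing throughout the diet.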